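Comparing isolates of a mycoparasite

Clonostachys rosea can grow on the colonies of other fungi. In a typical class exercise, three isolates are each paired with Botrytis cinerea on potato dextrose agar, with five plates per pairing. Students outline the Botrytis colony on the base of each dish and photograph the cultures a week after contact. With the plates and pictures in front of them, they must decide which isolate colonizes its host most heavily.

The usual approach is to score the area overgrown, but area ignores thickness and any hyphae advancing along the agar beneath the host. Equally covered colonies may therefore hold very different amounts of Clonostachys.

Instead, collect all mycelium inside the Botrytis outline, down to the agar. Weigh it, homogenize it and extract DNA from a weighed portion. Run absolute qPCR against known standards, using Clonostachys-specific primers whose target has equal copy number across isolates. Scale for dilution and the fractions extracted and assayed, then compare log10 copies per colony, treating plates as replicates.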